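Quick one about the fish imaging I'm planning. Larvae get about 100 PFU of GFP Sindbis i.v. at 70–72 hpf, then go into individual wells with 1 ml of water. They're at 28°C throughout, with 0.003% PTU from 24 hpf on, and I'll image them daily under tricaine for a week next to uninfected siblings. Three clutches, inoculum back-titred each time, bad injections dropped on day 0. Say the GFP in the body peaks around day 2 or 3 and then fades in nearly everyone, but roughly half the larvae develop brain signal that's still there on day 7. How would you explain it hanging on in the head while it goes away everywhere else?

Think of what the larva meets after injection. At three days old it has innate immunity but no working antibody or T cell response. Virus reaches accessible peripheral cells first, they turn green within hours, and type I interferon rises over the next day or two. Neighbours become resistant, while infected cells die and are removed by phagocytes, so the body signal fades. Virus that reaches the brain, usually later and only in some fish, enters long-lived neurons that tend to tolerate infection, respond less strongly to interferon and can pass virus to connected cells.

The larva also sits in PTU throughout, which can affect thyroid function and autophagy, and uninfected siblings can't reveal an effect on infection. To create your pattern, though, PTU would have to disable control specifically in the brain while leaving peripheral clearance working. At the standard 0.003%, a modest shift in the proportion affected is plausible, but that large, selective effect is unlikely. Likewise, a few minutes of daily tricaine and the dwindling yolk late in the week are unlikely to produce it.

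A surviving neuron could also stay green after replication has stopped, because it doesn't dilute GFP by dividing. With a GFP half-life of roughly a day or more, that could explain a dimming remnant, but it explains steady brightness or newly green cells over several days poorly. Your daily images will distinguish these.

I would read this as compartment-specific control: innate immunity clears most peripheral infection, while virus that has entered the central nervous system persists in neurons that are harder to clear, with no adaptive response yet to help. Its later start there contributes too, and the half with brain signal probably reflects a chance bottleneck at entry. The plan is sound, though claiming infectious virus at day 7 would require titring dissected heads.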